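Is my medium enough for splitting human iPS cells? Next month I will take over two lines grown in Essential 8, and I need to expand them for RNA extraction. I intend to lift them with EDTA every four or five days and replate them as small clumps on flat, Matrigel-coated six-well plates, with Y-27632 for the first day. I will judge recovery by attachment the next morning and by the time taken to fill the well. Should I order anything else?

Go ahead with Essential 8 and Y-27632 as planned. That is the usual choice for routine flat culture.

Matrigel, Essential 8 and Y-27632 do come up together in a real survival problem. When single human pluripotent cells are embedded sparsely inside the gel, in Essential 8 with IWP2, they die despite the inhibitor. Adding 1% human serum albumin brings survival up to about the level seen with CloneR. Results differ between labs, so anyone embedding single cells should check their line by comparing day-5 colony counts with and without albumin.

Your cells, however, will settle as clumps on top of a thin coating. They keep their neighbours, and no isolated cell has to survive within a gel. You can split them in the ordinary way:

1. Coat the new wells with Matrigel as the supplier directs, and let the medium reach room temperature.
2. Add 10 µL of 10 mM Y-27632 to each 10 mL of complete Essential 8, giving 10 µM.
3. When the culture is about 70–80% confluent, rinse it with PBS lacking calcium and magnesium.
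4. Add 1 mL of 0.5 mM EDTA per well and wait roughly three to five minutes, until gaps appear within the colonies.
5. Remove the EDTA and wash the colonies off gently with the prepared medium. Pipette as little as possible, because you want the clumps to stay intact.
6. Remove the coating solution and plate the clumps at the line's usual split ratio, in 2 mL per well. Rock the plate to spread them, then incubate at 37°C.
7. After about 24 hours, look at attachment and change to Essential 8 without the inhibitor. Feed daily until the next split.

You need no extra supplement for this expansion, so keep your order as it is.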